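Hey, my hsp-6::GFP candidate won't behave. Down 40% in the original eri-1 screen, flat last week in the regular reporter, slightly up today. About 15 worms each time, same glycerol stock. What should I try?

Test the clone in the eri-1 and regular reporter strains side by side, with more worms. Most likely the knockdown is too weak without eri-1, and flat and slightly up are both noise around no effect. hsp-6::GFP varies enough that 15 worms can easily give you that pattern, or exaggerate the original hit.

First streak the stock on amp/tet and sequence two or three colonies, since a mixed stock can give different results from each culture. Then use synchronized worms on one batch of fresh 1 mM IPTG plates, with 40 to 50 per condition on three separate days. Include empty vector, GFP RNAi and atfs-1 RNAi. Keep age and exposure fixed, avoid saturated pixels, and normalize to each strain's vector that day, counting days as your replicates.

The pattern should tell you what to do next:

- If it drops only in eri-1, RNAi sensitivity is the likely explanation. Feed the regular reporter for two generations, or cross in a mutant.
- If the controls are weak or erratic, fix the assay first. Fresh cultures, fresh IPTG and tighter staging are the usual remedies.
- If it drops in both, the recent runs probably suffered from poor cultures or plates. Refreeze the verified colony and carry on.
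- If it's flat in both with good controls, the screen hit was probably a false positive. Confirm knockdown by qPCR and move on.
- If it drops in eri-1 but consistently rises in the regular reporter, keep it. Hits occasionally reverse, possibly because eri-1 deepens knockdown or extends it to neurons. Dilute the clone with vector bacteria in eri-1. A rise there points to depth. Otherwise, compare gut and neuronal knockdown.

If the screen used a stressor to induce the reporter, match its dose and timing exactly, because basal GFP is dim and leaves little room for a decrease. If that stressor is a second RNAi, dilute it equally with vector in the control, since dilution alone looks like suppression.

Should the drop return, check endogenous hsp-6 by qPCR and try an unrelated GFP reporter in the same background. eri-1 enhances transgene silencing, so a clone can dim an array without affecting the mitochondrial stress response.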